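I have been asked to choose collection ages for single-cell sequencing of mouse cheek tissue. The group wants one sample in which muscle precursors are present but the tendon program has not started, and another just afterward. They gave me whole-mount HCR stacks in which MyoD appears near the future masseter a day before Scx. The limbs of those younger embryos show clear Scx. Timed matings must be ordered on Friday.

My whole schedule depends on the younger cheek really lacking Scx. Fixed whole mounts can miss weak expression in facial mesenchyme, so I could pay to sequence a "before" sample in which the gene is already on. The limb signal cannot vouch for the cheek, and neither could a repeat with more probe.

I need onset dates from fresh-frozen sections first. I will stage embryos by morphology, freeze the unfixed heads in OCT, and collect 16 µm serial sections across the entire cheek. The slides get 15 minutes in cold 4% paraformaldehyde, graded ethanol, a PBS rinse, and HCR for both genes, with Scx in a low-autofluorescence channel. A stage counts as positive when several embryos exceed their neighboring no-probe sections. I will begin with the supposedly negative age and step backward until the signal disappears.

If the genes turn up together, their order is unresolved and I cannot promise a muscle-only window. I also cannot simply subtract a day, since support for this effect is narrow and its size may vary. Friday's matings will supply the sections.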